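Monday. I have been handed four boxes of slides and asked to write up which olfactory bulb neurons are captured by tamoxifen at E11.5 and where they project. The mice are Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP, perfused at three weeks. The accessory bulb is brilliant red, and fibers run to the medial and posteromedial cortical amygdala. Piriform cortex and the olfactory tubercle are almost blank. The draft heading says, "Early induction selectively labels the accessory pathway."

That heading assumes I would see main bulb mitral cells if they had been tagged. With this reporter I probably would not, since it barely shows their axons. An accessory-only population and a mixed population could both produce these slides. Cutting more brains would just reproduce the ambiguity.

First I need to know who recombines. I will request Neurog2-CreER with Tau-mGFP-nLacZ across induction days, because that gives me countable nuclei without depending on tTA or TRE.

Next come the two checks that decide the heading. I will examine our red reporter after induction at E12.5, the peak of mitral tagging. If mitral axons are still barely visible, I cannot interpret their absence at E11.5. Then I will repeat E11.5 with ROSA26-TRE-mGFP, leaving the drivers, dose and collection age alone. That line gets its own E12.5 control too. I expect it to reveal both pathways.

For each reporter I will count subtypes and calculate density (labeled cells divided by layer length) and composition (subtype count divided by all labeled cells). The accessory bulb is small, so its brilliance need not mean it holds most of the tagged cells. I should not treat GFP as perfect either. It tends to yield fewer countable accessory and external tufted cells, probably because fibers mask their cell bodies.

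Where the lines agree, I will trust the pattern. Where only GFP shows a projection, I will accept it if I can trace it to labeled bulb neurons and exclude locally labeled cells. Transgene silencing might explain the red line's failure, but that is untested, and the evidence is too thin for a numerical correction.

Accessory neurons can still be the earliest tagged without being the only ones. For now my draft will read: "After E11.5 induction, axons were detected in accessory targets with TRE-tdTomato-sypGFP. Other populations, including main bulb mitral cells, may also have been tagged."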